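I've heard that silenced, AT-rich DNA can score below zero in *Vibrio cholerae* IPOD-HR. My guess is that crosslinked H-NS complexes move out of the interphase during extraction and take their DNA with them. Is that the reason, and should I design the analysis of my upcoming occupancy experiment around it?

The depletion is real in at least one strain, growing exponentially in rich medium without rifampicin. Bound H-NS probably accounts for many of these domains, but your partitioning mechanism has not been demonstrated. Quiet, AT-rich DNA might simply be recovered poorly with or without H-NS.

Either way, positive-only calling loses these regions, so plan for the effect. Call each sign separately, and leave protein identity to independent evidence such as ChIP-seq. Carry forward as silencing candidates those negative domains with repeatable depletion before polymerase subtraction, good input coverage and low polymerase occupancy.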